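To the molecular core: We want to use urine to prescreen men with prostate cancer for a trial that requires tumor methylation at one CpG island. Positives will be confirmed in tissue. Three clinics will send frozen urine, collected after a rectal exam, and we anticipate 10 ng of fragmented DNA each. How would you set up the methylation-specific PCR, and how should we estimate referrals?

Thank you for the details. Your screen asks a very small sample to reveal a rare molecule. In that position, a test can fail simply because its own target never reached the reaction, while a test for a physically separate target succeeds.

After fragmentation and bisulfite treatment, each region and strand of your island is such a separate target. A lone assay would probably turn away eligible men, who would never reach tissue confirmation. Assays on one island often pick out substantially different patients in scarce urine DNA, rectal exam notwithstanding, though sampling is not proven to be the cause.

We propose two short amplicons, in different regions and on opposite strands, with referral if either amplifies. Estimate the yield from independence, then trim it. Were they to find 35 and 25 of 100 eligible men, independence would give 35 + 25 − 8.75, or about 51. Taking 0.7 of the gain over 35 gives about 46. Repeat this for ineligible men, whose false positives will accumulate and consume tissue tests. Since that factor is weakly established and varies between pairs, please send pilot urine from both groups before fixing your budget.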